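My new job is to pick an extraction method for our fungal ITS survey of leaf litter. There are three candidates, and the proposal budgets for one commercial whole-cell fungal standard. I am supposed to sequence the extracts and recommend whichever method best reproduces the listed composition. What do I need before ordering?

With one standard, I could mistake its quirks for failed extraction. Bacterial V4 work has a precedent: ATCC's 20-strain cell mock, in a lot or possibly several, overproduces *Bacillus* reads with methods that recover another mock acceptably. That proves nothing about fungi, but it gives me reason to look.

I'll order whole-cell fungal standards from two vendors and extract each twice per method. If all three methods grossly warp one standard the same way, I'll write that up and base my interim recommendation on the remaining one. Otherwise I'll use both.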